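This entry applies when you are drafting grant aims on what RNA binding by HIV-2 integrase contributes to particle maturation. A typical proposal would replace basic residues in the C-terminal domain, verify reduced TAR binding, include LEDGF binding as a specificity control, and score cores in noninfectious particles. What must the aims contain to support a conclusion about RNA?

1. Put selectivity in Aim 1. HIV-1 integrase uses overlapping parts of this domain for TAR and the host protein INI1, and its K264A/K266A and R269A/K273A mutants lose both to a similar degree as isolated domains. HIV-2 could behave differently, so propose testing its domain's known partners and checking its wild type for INI1 binding.

2. Replace the LEDGF control with direct tests. HIV-1 W235E retains LEDGF while losing almost all INI1 binding, so one partner cannot vouch for another.

3. Specify triplicate pull-downs with equal, subsaturating amounts of full-length mutant and wild type, since saturation hides weakened binding. To validate the INI1 assay, include HIV-1 wild type and W235F, which bind, and W235E.

4. Budget for particle immunoblots of any normally packaged partner, because binding in a tube does not establish incorporation.

5. Propose a search for a mutant that loses only RNA binding, without promising that one exists.

6. Write Aim 2 as a test of whether the region matters for maturation, and make the RNA claim conditional on a selective mutant or independent evidence.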